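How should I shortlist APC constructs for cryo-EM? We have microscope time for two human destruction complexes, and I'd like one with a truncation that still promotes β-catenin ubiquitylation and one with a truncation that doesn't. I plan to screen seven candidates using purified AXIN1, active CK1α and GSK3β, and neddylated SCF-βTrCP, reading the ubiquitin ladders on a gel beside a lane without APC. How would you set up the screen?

Run the screen with GSK3 partially inhibited in every reaction you compare. At full kinase activity, even partly active truncations show no clear gain over no APC, so you could spend microscope time on an "inactive" construct that works. The kinases probably modify so much substrate unaided that APC has little left to add.

Begin with just wild type and no APC across a CHIR-99021 series that includes vehicle, and pick the dose that separates them best. Use 5 µM for 30 minutes at 25°C if your mix is 1 µM β-catenin, 150 nM AXIN1-CK1α-GSK3β, 200 nM APC, 100 nM neddylated SCF-βTrCP and 5 mM ATP. The compound is ATP-competitive, so titrate again whenever ATP or kinase levels change.

Score each lane as poly-ubiquitylated over total β-catenin, and leave out the AXIN1-kinase complex for your negative control. Expect around sixfold stimulation from wild type, half that from constructs like Q1338*, and none from ones like S811*. Make grids with one candidate reproducibly above the inhibited no-APC baseline and one that stays on it.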